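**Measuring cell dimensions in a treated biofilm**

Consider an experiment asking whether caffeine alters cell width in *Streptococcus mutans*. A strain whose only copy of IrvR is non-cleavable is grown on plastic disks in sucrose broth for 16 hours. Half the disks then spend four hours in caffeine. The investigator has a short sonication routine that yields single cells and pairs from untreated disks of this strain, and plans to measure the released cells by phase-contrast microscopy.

Released cells represent a biofilm fairly when the whole population comes apart. In wild-type *S. mutans*, caffeine can interfere with this by provoking a stress response that appears to link cells to surrounding glucans through the lectin GbpC. Large fragments then survive a routine developed on controls, and dispersal must be worked out on the most resistant treatment.

Here the genotype removes that concern. The response to caffeine depends on cleavage of IrvR, and biofilms carrying the non-cleavable form disperse normally after exposure. The investigator can use the existing routine as planned.

Both groups are sonicated identically in cold buffered saline, mounted and photographed at the same magnification. Width is measured across each well-focused cell, perpendicular to its long axis. The values are averaged for each disk, and the disk means are compared between groups.

This reasoning belongs to the particular pairing of strain and agent. Mitomycin C acts separately through RecA, so the same mutation would offer no such assurance if that drug replaced caffeine.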